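Does a band of the right size prove its own origin? After DNA damage in some cells, focal adhesion kinase fades on blots while an apparent cleavage fragment grows. That band is really FRNK, a separately made protein identical to the kinase's tail. Different histories can yield matching signals.

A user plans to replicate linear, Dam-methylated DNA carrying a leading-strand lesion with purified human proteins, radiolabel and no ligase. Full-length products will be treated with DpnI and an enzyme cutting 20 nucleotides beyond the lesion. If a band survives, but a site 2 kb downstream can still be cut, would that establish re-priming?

Both tests describe the band without tracing its origin, so any molecule sharing those properties gets credited to the favoured process. The presumed fragment corresponds to the re-primed daughter, and FRNK to the lagging-strand daughter. With yeast proteins, the latter can resist the near cut, for unknown reasons, and is also duplex downstream. We suspect that human reactions could likewise exaggerate re-priming.

Because restart gaps can exceed 85 nucleotides in the yeast system, start with three different sites staggered from 20 to 85. Add the enzymes cumulatively, and follow the native gel with a denaturing dimension. Short Okazaki fragments should betray contaminants. Claim re-priming only if the surviving band holds stalled and restart strands that disappear with undamaged template.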